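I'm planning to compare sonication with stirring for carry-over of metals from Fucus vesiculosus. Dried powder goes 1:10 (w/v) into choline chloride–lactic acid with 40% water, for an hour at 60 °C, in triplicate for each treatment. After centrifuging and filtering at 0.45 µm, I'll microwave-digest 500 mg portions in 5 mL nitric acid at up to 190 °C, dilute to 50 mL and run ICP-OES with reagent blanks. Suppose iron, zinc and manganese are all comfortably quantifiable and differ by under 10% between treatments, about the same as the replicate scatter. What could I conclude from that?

ICP-OES responds to the total amount of each element reaching the plasma, whatever its origin. Agreement between treatments could therefore reflect similar transfer from the seaweed or a shared background. If the seaweed released nothing, metals in the choline chloride and lactic acid would still give matching results, and an acid-only digestion blank would miss them.

The likely sizes make that explanation weak. Dried Fucus typically contains roughly tens to hundreds of mg/kg of these metals, and warm, acidic, complexing solvent should release an appreciable share. At 1:10, that means roughly 1–20 mg/kg in the extract, or 0.01–0.2 mg/L after digestion and dilution. Good reagents should contribute much less zinc and manganese. Iron is less certain, being both a commoner impurity and harder to extract. Making the reagent blanks from seaweed-free solvent taken through each treatment covers this, along with any metal shed by a sonication probe.

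Residual carbon in the digest could also alter emission intensities. However, both treatments have essentially the same matrix and a hundredfold dilution, so any modest bias should largely cancel. It could hardly conceal a substantial difference in all three elements.

Finally, an hour at 60 °C may bring both extractions close to the same plateau. That is quite plausible for a powder, and it would hide a difference in speed, but the amount carried into the finished extract would still be correctly compared.

The supported conclusion is that sonication and stirring give similar carry-over of iron, zinc and manganese into the filtered extract under these conditions, with no detectable effect of sonication. Triplicates with about 10% scatter argue against a large effect, although differences of roughly 20% could be missed. The result does not show that carry-over is low, or that it would match for shorter extractions or for other elements such as arsenic and cadmium.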